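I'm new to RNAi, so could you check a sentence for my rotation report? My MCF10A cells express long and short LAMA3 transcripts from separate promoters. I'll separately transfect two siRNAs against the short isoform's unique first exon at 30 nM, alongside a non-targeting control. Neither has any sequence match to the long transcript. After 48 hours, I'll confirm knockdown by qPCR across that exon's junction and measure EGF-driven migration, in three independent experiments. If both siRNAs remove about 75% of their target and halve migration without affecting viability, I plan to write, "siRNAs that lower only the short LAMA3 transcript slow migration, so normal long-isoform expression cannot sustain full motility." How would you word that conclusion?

The migration evidence would be reasonably strong. Off-target effects are possible at 30 nM, but two siRNAs with different seeds are unlikely to halve migration by the same accident. The non-targeting control covers transfection stress, unchanged viability argues against cell death, and three independent experiments are reasonable for an effect this large. A rescue experiment is more than a rotation report needs.

The difficulty lies in the words "only" and "normal". Both describe the abundance of the long transcript, which the proposed qPCR never measures. Lack of a sequence match makes direct cleavage of the mature long mRNA unlikely, but does not establish that its expression stays constant.

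That gap matters at this locus. The short isoform starts at an internal promoter, so its unique first exon lies within an intron of the long isoform's precursor. Nuclear siRNA activity could affect that nascent RNA or its local chromatin. Losing the short laminin chain could also alter adhesion signalling and feed back on either promoter. Neither effect is established here, but both siRNAs could share them, so their agreement does not exclude the risk. If the long transcript also fell, the claim that normal levels cannot sustain motility would never have been tested. The existing samples can settle this for the cost of one primer pair.

Add a long-isoform-specific qPCR on the same cDNA, because its preservation is plausible but unproven. Write, "Two siRNAs targeting the short LAMA3 transcript reduced it by about 75% and halved EGF-driven migration without affecting viability; long-transcript abundance was X% of control." Only if that level is unchanged, append, "suggesting that normal long-transcript expression is insufficient for full motility under these conditions."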